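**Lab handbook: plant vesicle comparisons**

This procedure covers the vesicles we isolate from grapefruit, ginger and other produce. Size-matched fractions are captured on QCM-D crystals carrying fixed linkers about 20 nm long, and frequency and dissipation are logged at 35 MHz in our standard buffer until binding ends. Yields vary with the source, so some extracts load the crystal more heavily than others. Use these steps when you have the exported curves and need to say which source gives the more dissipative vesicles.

1. Zero both signals just before capture, because offsets distort power laws.
2. Check that binned binding data above noise give log ΔD versus log |Δf| slopes near 0.85, because comparison requires a shared exponent. If slopes differ, compare ΔD at matching |Δf|.
3. Rank sources by a = exp[mean(ln ΔD − 0.85 ln |Δf|)], because this removes the loading dependence.
4. Save linear extrapolation of ΔD/|Δf| for directly adsorbed particles. With tethers, that ratio climbs about 40% per tenfold drop in binding, so intercepts depend on the window fitted.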